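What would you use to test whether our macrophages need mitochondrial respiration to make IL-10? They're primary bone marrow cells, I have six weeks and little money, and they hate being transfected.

I'd use a small inhibitor panel and an IL-10 ELISA, which needs no transfection and fits comfortably into six weeks.

Differentiate the marrow for seven days in M-CSF and plate 100,000 cells per well in 96-well plates. Add inhibitors 30 to 60 minutes before 100 ng/mL LPS, and collect supernatants at 6 and 24 hours. Alongside vehicle and unstimulated controls, compare these:

- Rotenone at 100 to 500 nM blocks complex I.
- Antimycin A at 1 µM blocks complex III. Add myxothiazol if you can, since it blocks the same complex with different effects on superoxide.
- Oligomycin at 1 µM blocks ATP synthase.

If all of them lower IL-10, a requirement for oxidative phosphorylation is likely. If only one does, suspect signalling specific to that complex or an off-target effect.

Measure TNF or IL-6 in the same supernatants and check viability, so you can distinguish selective loss from sick cells. Use LDH release or dye exclusion, because MTT and ATP assays are confounded by these drugs. Give most weight to the 6 hour point, since LPS itself later suppresses respiration through nitric oxide.

Use two weeks for differentiation and dose finding, ideally borrowing one Seahorse run to confirm the block, then repeat with three or four mice. If IL-10 falls, Il10 qPCR at 2 to 4 hours will show whether the effect is at the mRNA level.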